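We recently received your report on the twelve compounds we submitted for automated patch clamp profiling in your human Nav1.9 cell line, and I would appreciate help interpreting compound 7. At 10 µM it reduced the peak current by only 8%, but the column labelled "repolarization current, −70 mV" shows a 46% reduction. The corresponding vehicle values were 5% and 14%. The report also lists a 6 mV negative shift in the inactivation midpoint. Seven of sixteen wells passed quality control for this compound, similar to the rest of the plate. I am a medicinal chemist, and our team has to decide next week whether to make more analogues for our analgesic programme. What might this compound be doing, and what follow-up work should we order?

Compound 7 is most likely a state-dependent inhibitor that stabilizes inactivated Nav1.9 channels while largely sparing resting ones. Corrected for vehicle, it inhibits the peak by about 3% and the repolarization current by about 37%. The latter flows near a pain neuron's resting voltage, so reducing it could be useful. Slow open-channel block or faster channel closing could look similar.

Ask when in the step that column was measured. After tens of milliseconds it is probably window current, a steady flow that a negative inactivation shift would reduce. The first few milliseconds reflect channel closing, plus a brief resurgent current if the line expresses an A-type FHF accessory protein.

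The 6 mV shift supports state dependence only if it exceeds the vehicle shift, because these recordings often drift negative. Ask for that comparison and the individual well traces now. Seven passing wells is reasonable for this difficult channel.

I would first order a concentration-response curve from about 0.1 to 30 µM, using fresh, purity-checked solid and time-matched vehicle. Request peak and separate early and late repolarization measurements from both resting and roughly half-inactivated channels. Greater potency in the latter would support state dependence. Include any close analogues you already have.

If that confirms activity, test Nav1.5 and hERG for cardiac risk, then Nav1.6, Nav1.7 and Nav1.8 for selectivity, and finally sensory neuron firing. If it is ambiguous, order manual patch clamp.

For next week, I would approve a handful of easy analogues and make a larger campaign conditional on a reproducible, concentration-dependent effect.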